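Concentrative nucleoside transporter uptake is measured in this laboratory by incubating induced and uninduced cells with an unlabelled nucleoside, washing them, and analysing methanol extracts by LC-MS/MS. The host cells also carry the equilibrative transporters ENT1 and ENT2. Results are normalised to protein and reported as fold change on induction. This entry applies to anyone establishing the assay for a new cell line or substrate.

1. Test no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole side by side. NBMPR blocks ENT1 and dipyridamole blocks both ENTs, but fuller blockade does not guarantee lower background. With uridine, it can lift controls enough to cost about half the fold change.
2. Give every condition substrate-free blanks. The detector also sees endogenous nucleoside, so a raised blank suggests retention, although this mechanism is unproven.
3. Equilibrate cells in sodium-containing buffer for at least 20 minutes at 37 °C, then add substrate with inhibitor. Use 10 µM uridine for 10 minutes or 1 µM gemcitabine for 5 minutes. Wash four times ice-cold to remove extracellular substrate before extraction.
4. Select by induced/uninduced ratio, because the largest difference can accompany the poorest ratio. Avoid blank subtraction, which destabilises small denominators.
5. Repeat for every substrate. NBMPR is the starting point for uridine, whereas dipyridamole can be best for gemcitabine. These expectations derive from one cell system, so let your measurements decide.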